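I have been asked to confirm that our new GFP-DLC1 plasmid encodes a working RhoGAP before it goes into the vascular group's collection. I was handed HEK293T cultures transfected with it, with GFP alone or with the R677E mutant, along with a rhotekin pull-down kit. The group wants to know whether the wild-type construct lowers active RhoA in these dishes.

Could a lysate hide the effect? That happens in primary endothelium, where DLC1 can inhibit basal Rho without lowering the total, and membrane imaging is then needed. My cells are HEK293T, however, where pull-downs do detect DLC1's inhibition, so I will use the kit.

I will lyse quickly on ice, incubate equal protein amounts with the beads, and blot bound and total RhoA. A bound-to-total ratio reproducibly below both controls will confirm activity. My report will name the cell line, since this check does not validate the assay for endothelium.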